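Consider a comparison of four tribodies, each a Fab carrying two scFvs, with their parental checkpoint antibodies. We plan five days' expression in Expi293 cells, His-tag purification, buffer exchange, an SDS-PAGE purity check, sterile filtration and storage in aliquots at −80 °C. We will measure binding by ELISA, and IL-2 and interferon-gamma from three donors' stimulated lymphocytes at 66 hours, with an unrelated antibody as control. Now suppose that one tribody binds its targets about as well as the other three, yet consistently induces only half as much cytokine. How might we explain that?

We first ask what each assay measures. ELISA tells us that a tribody can attach to an immobilised target. Cytokine release depends on whether it blocks that target's natural ligand on living cells, and on whether its arms can engage their targets together. Equal performance in the first assay need not carry over to the second.

Might the weaker protein simply have aggregated or broken down, as scFv fusions sometimes do? For that to be the explanation, it would have to lose much of its blocking activity while keeping its binding. Substantial clipping should appear on the gel, and extensive unfolding or precipitation should weaken the ELISA signal. Small soluble aggregates can escape both checks, but those that still bind will generally still block, and aggregates often raise cytokine release. All four proteins also receive the same handling, with frozen aliquots avoiding repeated thawing. Storage damage is therefore a poor fit to normal binding with half the response.

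Differences in design fit more naturally. If the constructs carry different binding domains, one may recognise an epitope that overlaps the ligand site less completely, or block a checkpoint that restrains these lymphocytes less. Even with identical domains, moving one from the Fab to an scFv position changes its reach and orientation. Each arm can then bind well on a plate, yet the molecule may be worse at engaging two receptors on one cell or bridging neighbouring cells.

We can distinguish these possibilities by comparing each tribody with its own parental combination, donor by donor, and by measuring ligand competition and simultaneous target binding. Weak competition would point to incomplete blockade, while normal competition with poor co-engagement would point to geometry.

Our best explanation is that this tribody is functionally less effective, because its epitopes, target pairing or arm arrangement turn similar binding into less relief of checkpoint inhibition.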